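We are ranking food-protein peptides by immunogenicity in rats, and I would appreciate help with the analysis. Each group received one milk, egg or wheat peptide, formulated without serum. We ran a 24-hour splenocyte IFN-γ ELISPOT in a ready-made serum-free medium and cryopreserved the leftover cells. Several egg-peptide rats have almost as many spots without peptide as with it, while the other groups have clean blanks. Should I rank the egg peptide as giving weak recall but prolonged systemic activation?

Hold off on both conclusions until you have tested the same cells in two media. Ready-made media can contain proteins that stimulate cells primed by only one immunogen, even when the vaccine contained no serum. That would inflate the egg group's blanks and could hide its recall response after subtraction.

Thaw cells from every group and divide each sample between your original medium and RPMI containing only 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin. Dilute peptides in the corresponding medium. Start with 400,000 cells per well and 20 µg/mL peptide, include blank, irrelevant-peptide and matching-peptide wells, and stop by 24 hours.

This approach rests on limited mouse evidence, so confirm that rat cells tolerate it by checking viability and a mitogen response in both media.

For each rat, compare blanks and matching-peptide minus blank counts. If high blanks recur in the original medium but disappear in RPMI with recall intact, rank all peptides using RPMI. If recall disappears too, consult those controls first. High blanks in both media would make activation in the animal more credible, without settling it.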